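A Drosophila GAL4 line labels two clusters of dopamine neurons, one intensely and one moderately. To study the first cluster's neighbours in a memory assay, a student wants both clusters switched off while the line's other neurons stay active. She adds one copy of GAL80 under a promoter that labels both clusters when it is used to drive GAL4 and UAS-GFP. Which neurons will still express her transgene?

The promoter was mapped through GAL4, which amplifies weak activity, whereas GAL80 must act by binding. Assuming tight binding, in each cell:

free GAL4 ≈ max(0, total GAL4 − GAL80 binding capacity).

Visible labelling shows that the promoter is active, but does not show that capacity exceeds GAL4. Even native protein staining cannot establish that. Either cluster may therefore persist, especially the intense one. Since neither quantity is known, she should image GFP in her exact genotype beside siblings lacking GAL80, co-stain for tyrosine hydroxylase, and exclude only neurons whose bodies and fibres lose GFP.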